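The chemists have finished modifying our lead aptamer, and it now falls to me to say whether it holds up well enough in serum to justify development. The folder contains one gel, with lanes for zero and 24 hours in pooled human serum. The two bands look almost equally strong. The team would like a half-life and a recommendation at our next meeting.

What catches my eye is that nothing on this gel tells me how active the serum was. A persistent band could mean good chemistry or weak nucleases, and another person's serum might destroy it more than ten times faster. Adding unmodified RNA wouldn't help, because that disappears in nearly any serum.

I want a yardstick with similar chemistry and a clinical record, so I'll order pegaptanib's oligonucleotide, matched for PEG and ideally for end protection. With it I'll rank at least three independent human sera that haven't been heat-inactivated.

Both molecules then go into each serum under identical conditions at 37 °C. My samples must start within minutes and extend to a day, or fast decay will leave only empty lanes. Fitting the intact fractions to exp(−kt) gives half-lives of 0.693/k, and I'll present one lead-to-yardstick ratio per serum.

I'll support development given a ratio of at least one in reactive serum, adequate lifetime in ordinary sera and retained binding. That rule has little evidence behind it, so I'll repeat anything borderline independently.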